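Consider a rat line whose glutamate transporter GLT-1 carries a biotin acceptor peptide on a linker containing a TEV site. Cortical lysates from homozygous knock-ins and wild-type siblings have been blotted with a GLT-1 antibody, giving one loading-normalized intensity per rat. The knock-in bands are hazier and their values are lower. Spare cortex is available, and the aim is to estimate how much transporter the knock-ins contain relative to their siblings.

Cut off the tag before comparing genotypes. The reason follows from how signal arises.

Within the linear range, normalized signal is S = d × A, where A is abundance and d is detection efficiency. The ratio of genotype means is therefore:

R = (d_KI / d_WT) × (A_KI / A_WT).

R equals relative abundance only if the efficiencies match. Even a small tag can smear a band and lower d, and more rats merely estimate the biased product more precisely. No general correction factor exists, since the evidence comes from a single protein.

Cleavage makes the two forms nearly identical, bringing the first factor to about one:

R_cleaved ≈ A_KI / A_WT.

This dictates the experiment. Make lysates without heat, SDS or cysteine-alkylating inhibitors so that TEV can work. Incubate portions from every rat with and without enzyme, until the treated transporter loses its biotin signal and migrates like wild type. Denature, blot everything together for retained GLT-1 and measure whole band regions.

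Calculate both ratios with confidence intervals across rats. The mock ratio shows the distortion by comparison, and the cleaved ratio estimates abundance. Verify that TEV spares wild-type signal, then corroborate by immunostaining.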